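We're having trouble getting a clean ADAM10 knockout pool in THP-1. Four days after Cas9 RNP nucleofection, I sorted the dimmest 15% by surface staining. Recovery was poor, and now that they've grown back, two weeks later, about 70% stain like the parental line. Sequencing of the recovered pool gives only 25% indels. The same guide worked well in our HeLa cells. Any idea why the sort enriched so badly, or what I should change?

My best bet is that the dim gate mostly caught damaged cells. THP-1 can still be struggling four days after nucleofection, and apoptotic cells can stain dimly for ADAM10 while still excluding a viability dye. Suspect this especially if you used clone 11G2, which can barely stain apoptotic T cells, probably because exposed phosphatidylserine draws its epitope too close to the membrane. If THP-1 do the same, dying unedited cells would pass for knockouts, so check whether annexin-positive cells in a mock nucleofection fall in your dim gate. True knockouts may also have had residual protein at day four. Together, that would explain both the poor recovery and the largely unedited cells that grew back.

Low starting editing probably contributed, since success in HeLa validates the guide but says little about delivery into THP-1. Knockouts may also be outgrown. To separate these, sequence unsorted cells at days 3 and 14, plus a pellet straight off the sorter. Low indels from the outset point to delivery, no gain after sorting points to the gate, and a decline in culture suggests a growth disadvantage.

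The quickest fix is to re-sort the pool you have. If the other 30% form a distinct negative population, that roughly fits your 25% indels and gives you plenty of knockouts. Block Fc receptors, gate on annexin-negative, DAPI-negative singlets with healthy scatter, and take only cells overlapping the negative control rather than a fixed percentage. Keep calcium in the buffer for the annexin. Use a 100 µm nozzle and recover in 20% serum at 300,000 to 500,000 cells per ml, in round-bottom wells if numbers are small, because THP-1 do badly when sparse.

If you start again, compare a few nucleofection programmes for editing and survival, and wait 10 to 14 days before sorting, until viability is above 90%. Two or three guides close together in an early exon usually improve knockout rates.

Confirm the result by staining, sequencing and a western, and freeze vials early. If positive cells keep returning, derive several clones in conditioned medium and pool the verified knockouts, or use inducible CRISPRi if the loss clearly impairs growth.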